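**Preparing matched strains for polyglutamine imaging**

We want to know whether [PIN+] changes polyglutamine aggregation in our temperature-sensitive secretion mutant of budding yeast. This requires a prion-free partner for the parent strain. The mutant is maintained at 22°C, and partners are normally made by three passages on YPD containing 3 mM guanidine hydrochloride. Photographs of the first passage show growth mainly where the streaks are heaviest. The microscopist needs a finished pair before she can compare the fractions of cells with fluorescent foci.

1. **Choose the warmest temperature the mutant tolerates.** Use a controlled incubator, at 30°C if possible. The usual 3 mM is mild there but can halt even wild type near 22°C. Cells scraped from a stalled passage may retain [PIN+], leaving you to compare two prion-bearing strains.

2. **Set the dose using diluted cells at that temperature.** Spot serial dilutions of mutant and wild type on 0, 0.5, 1, 2 and 3 mM. Heavy streaks understate inhibition, and extra nutrients do not relieve it. This pilot is essential because the evidence is qualitative, covers few strains and defines no safe temperature cutoff.

3. **Put wild type on the same batch at 30°C.** Healthy growth there makes a pouring error unlikely.

4. **Photograph at matched times, then incubate longer.** Late colonies distinguish slow growth from failure. Divide dilution-corrected counts on drug by those on plain medium, and adopt the highest concentration that consistently produces separate colonies.

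5. **Prove that this concentration cures.** Lower doses may leave Hsp104 partly active. Passage a prion reporter through single colonies and score its cured fraction without drug, beside an untreated control. Curing needs division, so do not count time spent arrested. Confirm [PIN+] loss in the actual imaging partners too.

6. **Switch to genetics if no dose permits both growth and curing.** Express dominant-negative Hsp104 transiently. Overexpressing normal Hsp104 is an option for [PSI+], but should not be relied on for [PIN+].

7. **Check before recording the mutant as drug-sensitive.** Compare its treated-to-untreated growth ratio with that of wild type at the same temperature, using a dose at which wild type grows adequately. Poor growth in the cold implicates Hsp104 only if deleting the gene reproduces it without guanidine.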